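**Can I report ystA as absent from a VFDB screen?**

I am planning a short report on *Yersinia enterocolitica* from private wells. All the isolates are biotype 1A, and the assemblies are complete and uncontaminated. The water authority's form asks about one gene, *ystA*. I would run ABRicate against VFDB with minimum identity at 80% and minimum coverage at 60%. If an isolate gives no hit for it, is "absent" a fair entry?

**Best answer**

It is, and your planned run is enough.

There is a case where an empty result from this very setup misleads, and it concerns *ail*. With one VFDB version at your thresholds, that gene goes unreported across whole sets of biotype 2/3, 4 and 5 genomes that have it, while the remaining output looks normal. Anyone wanting to declare *ail* absent has to annotate and extract it, or first show that their pipeline finds it in confirmed carriers of the relevant lineages.

Your form asks only for *ystA*, though. The screen consistently picks that gene up in *Y. enterocolitica* that carry it, so a negative is informative. Your assemblies are good, which removes the ordinary worry about a gene falling into a gap. Biotype 1A also typically lacks *ystA*, so absence fits the biology.

Run the screen and enter "absent" for each isolate without a *ystA* hit, giving the ABRicate version, the database version and both thresholds in your methods line.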